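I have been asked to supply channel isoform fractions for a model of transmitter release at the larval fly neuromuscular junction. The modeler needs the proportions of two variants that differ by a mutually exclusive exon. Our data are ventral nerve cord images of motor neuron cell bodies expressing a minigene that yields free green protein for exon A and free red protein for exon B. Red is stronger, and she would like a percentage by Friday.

I could send red/(red + green), but that would treat brightness as molecule number and the cell body as a stand-in for the synapse. Such reporters can lean further toward the major exon in boutons. With evidence from only one gene, there is no conversion factor I can borrow.

So I need bouton and soma images from the modeled neuron, using both our line and one with reversed colors. In each compartment I will multiply red/green from the B-red line by green/red from the B-green line and take the square root. Detection efficiency cancels, leaving the molar B:A reporter ratio. Then I will compute log2 of bouton B/A over soma B/A in each larva. Averaging the two lines' means gives the color-independent shift, and half their difference gives the color effect.

Even then I am counting accumulated soluble fluorophores, which cannot tell me where membrane channels sit. On Friday I will advise her to vary the fraction widely in the model. Fixing its synaptic value will take isoform-specific tags on the native channel.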